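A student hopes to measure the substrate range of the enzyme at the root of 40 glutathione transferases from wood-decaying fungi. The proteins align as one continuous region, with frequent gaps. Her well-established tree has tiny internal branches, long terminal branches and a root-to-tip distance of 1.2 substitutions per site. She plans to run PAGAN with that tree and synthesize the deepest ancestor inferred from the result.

**1. Will supplying the correct tree improve her ancestor?**

It may make it worse. In such divergent, star-like families, the true guide tree helps PAGAN and Clustal Omega at most nodes but can hurt near the root, for unknown reasons. With PRANK, it helps at all depths. If she keeps PAGAN, she should let it generate its own guide.

**2. What should she run instead?**

She should start with MAFFT L-INS-i (`--localpair --maxiterate 1000`), which tends to give better deep ancestors, and add tree-guided PRANK as a cross-check. Each untrimmed alignment then undergoes marginal reconstruction and likelihood-based indel inference on her established tree. Since the ranking is known only from simulations, she can test it by simulating on that tree and scoring recovery of the root itself.

**3. What if one root is far longer than the other and the modern enzymes?**

She should suspect underalignment, in which homologous residues occupy different columns and probably become spurious ancestral residues. Reconstruction is more forgiving of the opposite error. Wherever the two roots differ, she should report uncertainty.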